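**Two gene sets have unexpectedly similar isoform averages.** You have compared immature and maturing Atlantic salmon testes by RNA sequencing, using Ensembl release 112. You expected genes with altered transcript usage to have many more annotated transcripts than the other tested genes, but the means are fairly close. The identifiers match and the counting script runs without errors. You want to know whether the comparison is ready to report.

**Possible cause:** This annotation tops out at ten transcripts per gene. A pipeline limit, though unproven, could conceal extra isoforms and narrow the gap.

**Check:** Build a frequency table from the unfiltered annotation and confirm where it ends.

**Action:** Relabel ten as "at least ten" and report separately what proportion of each set falls there. Recalculate both means without those genes, stating that they now apply only below ten. Leave the expression analysis intact. Exclusion removes ambiguous values but may not widen the gap, so always present the proportions beside the means.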